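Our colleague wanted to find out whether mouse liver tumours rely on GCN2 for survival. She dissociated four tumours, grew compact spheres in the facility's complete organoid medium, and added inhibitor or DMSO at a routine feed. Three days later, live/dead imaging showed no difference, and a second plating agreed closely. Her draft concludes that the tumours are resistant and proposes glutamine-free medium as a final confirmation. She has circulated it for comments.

The conclusion is premature, because the facility's recipe includes Y-27632. This ROCK inhibitor is there to prevent cell death, and in colon cancer spheres it can all but eliminate the core killing produced by GCN2 inhibition. Both platings would share that artefact. Support for the effect is narrow and results across labs are mixed, so she should test whether it applies to mouse liver.

1. Form spheres for about three days, using Y-27632 after dissociation if needed, then wash it out. No minimum washout time is established, so record the procedure.
2. Divide each culture among vehicle, inhibitor, vehicle plus Y-27632, and inhibitor plus Y-27632. This comparison matters most. Keep the medium rich, since dense spheres deprive their own centres. Confirm that withdrawal is tolerated and leaves size and compaction comparable.
3. Stain at 72 hours and outline cores and rims separately. Correct the dead-cell signal as integrated density − (object area × mean background). An increase over matched vehicle only in the absence of Y-27632 indicates masking.
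4. Genotype Trp53, the mouse counterpart of TP53, and run responsive wild-type spheroids alongside. Tumours lacking functional p53 may survive either way.
5. Verify core apoptosis by staining for cleaved PARP or cleaved caspase-3.
6. For persistent negatives, show that the compound prevents ATF4 induction by starvation. Her glutamine experiment cannot confirm resistance, because GCN2 inhibition kills glutamine-starved cells in some hands and protects them in others. If she explores it, she needs a starved vehicle arm, should look for both outcomes, and should confirm any killing by knockdown.
7. Track growth separately and check it by knockdown too. GCN2 can support proliferation without ATF4, and compounds differ in their growth effects.

For now, the draft should read "no killing detected in the presence of Y-27632; sensitivity undetermined."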